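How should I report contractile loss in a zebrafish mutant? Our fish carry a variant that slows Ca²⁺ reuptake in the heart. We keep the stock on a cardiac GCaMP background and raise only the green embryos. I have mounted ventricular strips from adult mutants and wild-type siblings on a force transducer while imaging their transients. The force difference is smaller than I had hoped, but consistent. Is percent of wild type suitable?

It is, but raise the nonfluorescent siblings too. Your green fish have had an extra Ca²⁺ buffer in their hearts for life. That can protect a diseased heart and slightly weaken a normal one, so a shared reporter background need not cancel out.

Set up crosses that yield both genotypes with and without the transgene, and confirm them by genotyping. Measure force at the same age, pacing rate and bath Ca²⁺ across several clutches. Calculate R = mean mutant force / mean wild-type force separately for carriers and noncarriers. The mutation's cost is 1 − R in noncarriers.

Next, calculate R(carriers) / R(noncarriers), taking its confidence interval from the genotype-by-transgene interaction on log force, with clutch in the model. A value above one indicates masking. Absolute forces will show whether mutants improved or wild types declined. An independent insertion line helps exclude an insertion-site effect.

Support for this concern comes from one human genetic background, and fish may show no bias or the reverse. Meanwhile, label your percentage as measured with GCaMP and possibly understating the loss considerably.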